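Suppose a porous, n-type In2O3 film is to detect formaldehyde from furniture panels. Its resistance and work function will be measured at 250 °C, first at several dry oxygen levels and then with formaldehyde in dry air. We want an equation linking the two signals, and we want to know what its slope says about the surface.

For depletion-controlled conduction, a band-bending change ΔB gives ln(R/R_air) = ΔB/(m₀kT), where m₀ describes how the barrier couples to transport. The probe sees Δφ = ΔB + D, where D sums the electron affinity and bulk Fermi contributions. All changes are measured from dry synthetic air. Hence

ln(R/R_air) = (Δφ − D)/(m₀kT).

Oxygen calibration assumes D = 0, which dryness cannot guarantee. If instead D = αΔB, then

ln(R/R_air) = Δφ/(mkT), with m = m₀(1 + α).

Thus a straight line alone yields only an apparent m. A non-monotonic curve matches no constant m at all.

Flame-made, undoped γ-WO3 gives just such a curve in dry 0–20 vol% oxygen, while remaining log-linear in acetone. That does not predict the behavior of In2O3, but it suggests where to begin. At 250 °C, lower oxygen stepwise from 20% to zero and raise it again, recording settled values. Adopt the reference if ln R is linear in φ and retraces. If it is non-monotonic, omit that fit, check that formaldehyde at fixed oxygen gives log-linear shifts well beyond noise, and, if so, report its apparent m.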